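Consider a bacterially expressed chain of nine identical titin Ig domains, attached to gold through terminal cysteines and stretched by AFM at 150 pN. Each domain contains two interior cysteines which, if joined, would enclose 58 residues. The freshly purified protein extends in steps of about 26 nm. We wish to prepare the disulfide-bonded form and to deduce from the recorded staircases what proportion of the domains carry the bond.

Each step measures the chain released by unfolding. A bond withholds 58 × 0.4 ≈ 23 nm of contour length, or about 20 nm of extension at this force, leaving a 6 nm step. Hence the oxidized fraction is f = N₆/(N₆ + N₂₆), where N counts steps, provided we pull hard and long enough to open the potentially stronger reduced domains.

Raising f requires oxidation inside the fold, which probably excludes peroxide. Free-thiol kinetics therefore do not apply, and f can stay low for days. A catalyst is needed, so incubate overnight with 1 mM CuCl₂ plus 0.3% hydrogen peroxide, without reductants or chelators. Compare 4 °C with room temperature.

Attachment, however, requires reduced terminal cysteines. Since burial also shields bonds from reductant, 20 mM TCEP for 30–60 minutes on ice frees the ends selectively. Finish with size exclusion into 10 mM HEPES, pH 7.2, 150 mM NaCl and 1 mM EDTA.

These amounts are empirical and narrowly tested, so compare f with untreated protein and check mass and aggregation.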